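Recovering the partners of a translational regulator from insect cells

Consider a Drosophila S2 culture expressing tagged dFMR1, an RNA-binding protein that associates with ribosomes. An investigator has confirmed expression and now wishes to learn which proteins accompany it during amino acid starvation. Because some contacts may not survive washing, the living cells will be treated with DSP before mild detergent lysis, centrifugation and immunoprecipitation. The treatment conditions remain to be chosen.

An immunoprecipitation from cleared lysate reports only on material that stayed soluble. Conventional DSP doses of 0.5–1 mM can drive an FMRP bait largely into the discarded pellet, while about a hundredth as much, 1–10 µM, preserves its solubility. Begin, therefore, near 10 µM for 30 minutes at room temperature. Titrate across 0.5–100 µM, since a short twofold series from the conventional dose stops too high. Blot both fractions, and select the highest concentration whose pellet-to-supernatant ratio matches that of untreated cells. This guidance is extrapolated from a mammalian cell system, so the titration must establish whether it holds in flies.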